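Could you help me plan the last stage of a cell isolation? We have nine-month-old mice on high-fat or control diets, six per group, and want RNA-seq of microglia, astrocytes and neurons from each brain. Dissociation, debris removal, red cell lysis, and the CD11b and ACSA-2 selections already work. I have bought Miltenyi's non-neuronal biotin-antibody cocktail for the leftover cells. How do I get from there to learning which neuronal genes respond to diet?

Begin with spare brains, because you need to know what passes through your column. The cocktail can give at least 90% neurons, but laboratories get mixed results, and many endothelial cells or oligodendrocytes may remain. A dietary difference in their abundance would look like differential expression.

1. Prepare ice-cold DPBS with calcium, magnesium and 0.5% BSA. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C, and resuspend in 80 µL.
2. Mix in 20 µL of cocktail and leave for 5 minutes at 2–8°C.
3. Without washing, add 20 µL of anti-biotin MicroBeads and leave for 12 minutes at 2–8°C.
4. Make up to 500 µL and apply to a rinsed LS column in the magnet. Keep the flow-through and two 1 mL washes.
5. Count the cells and quantify their RNA. Recovery may be only about 24,000 cells or, depending on the protocol, 450,000 or more.
6. Use RT-qPCR to assess neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5). This is the deciding step. If the fraction is clean, keep the separation unchanged.
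7. If endothelium remains, add 10 µL of CD31 MicroBeads at step 3. These do not target pericytes. If oligodendrocytes remain, try anti-O4 MicroBead depletion before the cocktail.
8. Verify any benefit from CD31 beads, since the evidence is slight. Run half a suspension with them and half without, pooling brains if needed. Ct(Cldn5) − Ct(Map2) should increase by about one cycle per halving of relative endothelial signal. If contamination lingers, titrate the beads while tracking neuronal recovery.
9. If RNA falls below about 100 ng, use one low-input method, such as 3′-end sequencing with unique molecular identifiers, for all fractions you will compare.

You may still miss rare transcripts. If representative neuronal subtypes matter, consider sorting nuclei.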